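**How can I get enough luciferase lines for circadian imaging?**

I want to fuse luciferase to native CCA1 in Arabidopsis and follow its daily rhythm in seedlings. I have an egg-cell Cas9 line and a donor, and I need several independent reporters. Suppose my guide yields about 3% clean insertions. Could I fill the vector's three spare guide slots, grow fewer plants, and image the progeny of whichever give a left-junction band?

Filling those slots could leave you with fewer reporters. With a guide that already performs well at Arabidopsis ROS1, three or four cassettes cut precise insertions severalfold, although junction bands stay common. Your left-junction band says nothing about the other end, and you need the whole allele intact to trust that the rhythm reports the native gene.

Treat plants with that band as candidates. Amplify across the locus with primers beyond both homology arms, and advance only those giving the correct full-length luciferase allele. Budget your growth space on that rate.

CCA1 may respond differently from ROS1, and findings vary from lab to lab, so test the idea before depending on it. Dip the same Cas9 line in parallel with constructs carrying the same donor and either one or three cassettes of your guide. Screen several hundred T1 plants from each, or more if precise events fall below a few percent, and compare full-length yields.

If your guide is as good as you suppose, start your imaging lines now with the spare slots empty.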